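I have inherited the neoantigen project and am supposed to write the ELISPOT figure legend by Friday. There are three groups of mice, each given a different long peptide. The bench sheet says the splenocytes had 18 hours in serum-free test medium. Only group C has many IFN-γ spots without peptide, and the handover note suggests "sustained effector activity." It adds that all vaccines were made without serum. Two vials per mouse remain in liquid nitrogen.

What did those cells encounter after harvest? They sat in a medium whose composition I don't know, and serum-free does not mean protein-free. Peptide C could have primed cells that recognize an ingredient. Groups A and B were primed differently, so they cannot control for that, and serum-free vaccines don't exclude cross-reactivity.

I need each mouse to serve as its own comparison. I'll thaw a vial from every animal and share it between the test medium and plain RPMI, supplemented only with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and penicillin-streptomycin. That should carry splenocytes through 18 hours. Running RPMI alone would leave me unable to separate medium from freezing.

Both halves get 400,000 cells per well, with nothing added, an irrelevant peptide or their own peptide at 20 µg/mL. If C's background returns only in test medium and its peptide-minus-blank response survives in RPMI, I'll write "medium-dependent" and plot RPMI values for everyone. If everything fades, I'll check viability and the positive control. For now, the legend gets counts and no claim about effectors.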